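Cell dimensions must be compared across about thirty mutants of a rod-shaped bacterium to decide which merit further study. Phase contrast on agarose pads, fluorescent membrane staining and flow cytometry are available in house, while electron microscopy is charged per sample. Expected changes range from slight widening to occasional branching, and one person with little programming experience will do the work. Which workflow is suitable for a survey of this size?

Use phase contrast on agarose pads and measure the cells in MicrobeJ, a free Fiji plugin that needs no programming.

Grow all strains in the same medium to an OD600 of about 0.2 to 0.3, since some shape mutants look normal in overnight cultures. Spot them on 1% agarose and image with a 100x objective. Measure 200 to 300 cells from each of three independent cultures, including the parent in every session and keeping detection settings fixed. Compare length and width using culture medians as the replicates. Score branching by eye on coded images, because automatic shape filters often discard branched cells.

Add membrane staining for hits where you need to distinguish chains from filaments or confirm slight widening. Flow cytometry scatter is too indirect for shape, and electron microscopy is best saved for two or three finalists.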